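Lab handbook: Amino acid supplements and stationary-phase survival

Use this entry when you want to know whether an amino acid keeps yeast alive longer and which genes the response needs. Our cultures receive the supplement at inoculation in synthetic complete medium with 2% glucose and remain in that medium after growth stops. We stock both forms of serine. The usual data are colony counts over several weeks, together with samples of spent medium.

1. **Set up untreated cultures and both isomers at 5, 10, 20 and 30 mM, at least in triplicate.** The untreated arm matters most, because D-serine can extend lifespan. Expect it to match untreated at 5 mM and fall between untreated and L-serine from 10 mM upward. Its benefit plateaus, while that of L-serine grows.

2. **Calculate three differences in mean lifespan at every dose, with confidence intervals.** L − untreated gives the whole benefit. D − untreated shows whether the control is active. L − D gives the stereospecific portion. Reporting only the last undervalues L-serine wherever D-serine helps.

3. **Try to rescue a serine biosynthesis mutant with each isomer in dropout medium.** This tests nutritional replacement. Expect D-serine to fail even at doses that prolong survival. Failure leaves degradation and other activities possible.

4. **Measure pH and acetic acid separately.** They need not move together: 10 mM L-serine can limit acidification without lowering acetic acid. The same dose of D-serine improves survival without shifting pH, so a pH reading cannot certify a control.

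5. **Test pathway mutants first where only L works, then at higher doses.** The 5 mM benefit needs the one-carbon genes SHM1, SHM2 and MTD1. It also needs the putative mitochondrial serine transporter FSF1, but that requirement fades as the dose rises and would be missed at 30 mM alone.

6. **Give each mutant its own untreated and glucose-restricted cultures.** Some deletions already lengthen life. A response to restriction shows that further extension is still possible.

7. **Add an osmolarity-matched control before discussing osmotic effects.** The mechanism of D-serine is unknown, and high-dose L-serine may share it.

8. **Repeat the dose series whenever conditions change.** These expectations rest on one auxotrophic strain in one medium and predict only an order. Recheck for other strains, amino acids and media, including buffering or transfer to water. L-serine may even shorten life when other amino acids are scarce.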